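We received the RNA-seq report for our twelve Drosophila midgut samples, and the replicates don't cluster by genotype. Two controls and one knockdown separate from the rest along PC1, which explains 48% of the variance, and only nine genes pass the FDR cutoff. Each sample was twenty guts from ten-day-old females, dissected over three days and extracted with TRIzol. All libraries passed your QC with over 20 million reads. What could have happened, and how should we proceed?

My best bet is a dissection or extraction batch effect, since the three outliers span both genotypes. Colour the PCA by dissection day, dissector and extraction batch, then inspect the genes driving PC1 to distinguish these causes:

- If the three share a batch, include it in the model (~ batch + genotype in DESeq2), provided batch and genotype aren't confounded.
- Yolk protein, chorion or maternal transcripts such as nanos suggest fat body or ovary carryover. Also check tubule markers such as Uro. Cleaner trimming fixes this.
- High Diptericin, upd3 and Socs36E suggest infection or damage, so check the source vials for a slimy microbial film, especially if the females were kept as virgins, and flip all groups more often.
- Low RNA integrity or 3' coverage bias indicates degradation, which can survive library QC. Transfer guts into cold TRIzol within about 20 minutes.

Also confirm that the target is reduced in each knockdown, to catch swaps or weak RNAi.

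Exclude samples only for a demonstrable technical fault, and report the analysis both ways. If nothing explains PC1, try one or two factors from sva or RUVSeq. If hits remain scarce, the effect may be small or confined to rare cells, making sorted cells the better next experiment. For any repeat, balance genotypes across days, dissect at the same hour and extract everything together.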